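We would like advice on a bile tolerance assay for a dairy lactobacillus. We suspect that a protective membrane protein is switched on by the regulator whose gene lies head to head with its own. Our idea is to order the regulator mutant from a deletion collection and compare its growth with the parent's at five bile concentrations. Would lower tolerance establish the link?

It would not until you know what DNA is missing. Losing the membrane protein's promoter and start could lower tolerance with no regulation involved. Such an overlap exists in the E. coli Keio yqhC knockout, so your collection deserves a look.

Sequence both cassette junctions and mark the gap against both genes and their control elements. Should it extend into the target or its control region, call the strain a double mutant and make a smaller deletion within the regulator. Test the link, with a cassette control, only in a strain that leaves the target whole.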